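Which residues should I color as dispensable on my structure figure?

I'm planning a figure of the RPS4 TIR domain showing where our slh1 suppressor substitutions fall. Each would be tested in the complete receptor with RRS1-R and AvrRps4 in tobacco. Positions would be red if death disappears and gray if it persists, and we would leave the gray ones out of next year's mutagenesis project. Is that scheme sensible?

Your scheme would turn positions 38 and 101 gray. A38V and L101F, both from suppressed plants, permit death in the complete receptor with RRS1, but wipe it out when the TIR domain is expressed by itself.

Before coloring anything, put every substitution into a GFP fusion of residues 1–250. Agroinfiltrate without partner or effector, next to the unmutated fusion, then blot both formats at 48 hours and score at 72. Give normally accumulating variants that fail only as fragments a third color, meaning "isolated domain loses autoactivity," since damage to the intact receptor is unproven. Keep those positions in next year's project.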